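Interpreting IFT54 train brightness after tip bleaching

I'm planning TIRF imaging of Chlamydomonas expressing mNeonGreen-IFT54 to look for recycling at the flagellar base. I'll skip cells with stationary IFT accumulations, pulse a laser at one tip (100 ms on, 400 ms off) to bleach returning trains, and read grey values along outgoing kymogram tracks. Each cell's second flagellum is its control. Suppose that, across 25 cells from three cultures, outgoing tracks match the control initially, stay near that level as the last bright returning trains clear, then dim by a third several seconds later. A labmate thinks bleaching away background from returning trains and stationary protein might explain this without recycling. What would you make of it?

Grey values along an outgoing track include light from crossing retrograde trains and stationary protein, so bleaching those could lower the reading without changing the train. To explain this result, however, that background would have to supply a third of the signal and disappear when the dimming occurs. Instead, the tracks stay near control brightness as the last bright returning trains clear, which shows that their contribution is small. Cells with stationary accumulations are excluded, and any remaining stationary protein under the beam should bleach early and locally.

The laser could also scatter onto the base or damage transport. A tip roughly 10 µm away should deliver little light to the base, and stray bleaching should accumulate from the first pulses rather than begin after a plateau. Substantial damage would be expected to produce stalls or altered train speed and frequency, all visible in the same kymograms. Ordinary mNeonGreen bleaching by the TIRF beam and the effects of adhesion to glass are shared by the second flagellum.

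The delay is what reuse predicts: dark IFT54 must reach the base, enter assembling trains and wait several seconds for departure. The likeliest reading is therefore partial recycling of IFT54 into the same flagellum, and background removal fits the timing poorly. After camera offset subtraction and comparison with the control, the drop suggests that roughly a third of outgoing IFT54 comes from recently returned trains, or somewhat more if tip bleaching is incomplete.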